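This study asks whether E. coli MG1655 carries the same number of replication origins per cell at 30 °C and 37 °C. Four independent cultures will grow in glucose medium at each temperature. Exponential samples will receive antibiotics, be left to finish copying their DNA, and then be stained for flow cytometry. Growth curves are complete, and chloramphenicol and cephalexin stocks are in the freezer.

Most people would reach for the chloramphenicol, since it stops translation almost at once. However, origins go on firing longer than under rifampicin, which can raise counts by about a quarter without blurring the peaks. Such counts are only upper bounds.

Our samples will instead receive 300 µg/ml rifampicin with 36 µg/ml cephalexin. Once histograms stabilise, allowing about four hours, we will weight each chromosome number by its cell fraction and sum. Evidence from different groups conflicts, so at each temperature we will also treat a matched aliquot with chloramphenicol and cephalexin to measure the gap.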